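A platelet on coated glass can lose about half its pulling force and keep its usual outline. Mild inhibition of the motor protein myosin has this effect, probably because little motor activity is needed to assemble a normal-looking cell. Any structure that can be built at reduced capacity is a poor gauge of how much capacity remains.

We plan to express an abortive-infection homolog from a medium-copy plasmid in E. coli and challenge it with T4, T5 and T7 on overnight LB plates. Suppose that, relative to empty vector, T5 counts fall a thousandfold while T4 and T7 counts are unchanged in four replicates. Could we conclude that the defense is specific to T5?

The cases line up as follows.

| Role | Platelet | Phage |
|---|---|---|
| Interference | Myosin inhibitor | Defense gene |
| Activity reduced | Pulling force | Progeny per infection |
| Visible product | Normal outline | Plaque |

Protection against T5 would be established. T4 and T7, however, could probably form plaques despite reduced yields, making the defense look narrower than it is.

Because plating can understate defense in every replicate, record only "no reduction in plating efficiency" until all three phages have been tested in liquid. Infect growth-matched cultures at 0.001 to 0.01 phage per cell for a time piloted for each phage (often under an hour for T7), stopping after hundredfold control amplification and before a plateau. Titer cell-free samples on a defense-free host. Multiplication consistently below the control's, across three biological replicates, would show defense despite normal plaque counts.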